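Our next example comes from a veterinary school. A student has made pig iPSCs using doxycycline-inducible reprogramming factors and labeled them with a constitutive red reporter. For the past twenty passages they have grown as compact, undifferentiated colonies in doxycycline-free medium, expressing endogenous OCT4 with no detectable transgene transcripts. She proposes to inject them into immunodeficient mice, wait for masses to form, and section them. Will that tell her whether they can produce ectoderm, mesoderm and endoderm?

A teratoma forms when injected stem cells keep multiplying while some of their descendants differentiate. What you eventually see on the slide therefore depends on the graft sustaining itself long enough to build tissue.

With certain pig lines, that is a real difficulty. If cells need doxycycline-induced factors to self-renew, even a well-established tumor can shrink rapidly when the drug is removed. For those lines, you would maintain induction until the mass approached 10 mm and allow only about a week of withdrawal.

But look at her culture conditions. These cells have renewed themselves for twenty passages without doxycycline, and their transgenes are silent. They have no drug support to lose in the mouse. Her ordinary assay is the right one, so let us walk through it.

First, she collects healthy, undifferentiated cells from their usual medium. Second, she injects her laboratory's standard dose under the skin of immunodeficient mice, using enough animals to allow for grafts that fail to take. The mice drink normal water throughout. Third, she checks their health, feels the injection sites and measures any masses regularly, expecting to wait weeks to a few months. Fourth, she harvests at the approved size or time endpoint, or sooner if an animal's welfare requires it. Fifth, she fixes each mass and examines sections from several regions.

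Finally, because appearance alone can leave a lineage unrecognized, she stains for βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. Each signal must coincide with her red reporter, since mouse vessels and nerves can enter the graft.

If she finds donor-derived tissue of all three kinds, she can report that her line differentiates into three germ layers in vivo. Whether it can contribute to a fetus is a separate question, requiring a separate experiment.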